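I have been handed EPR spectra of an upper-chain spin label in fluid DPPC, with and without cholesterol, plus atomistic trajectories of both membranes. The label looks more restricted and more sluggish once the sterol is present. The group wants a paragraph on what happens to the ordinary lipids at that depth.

I should expect stronger host ordering with little change in correlation time, even if the label slows twofold. A cone model with fixed diffusion would wrongly predict a speed-up, so I need order and time separately.

I'll take u as the normalised cross product of the matching carbon's C–H bonds and fit ⟨P2(u(0)·u(t))⟩ to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Order is S, and time is wτ1 + (1 − w)τ2. Findings differ between labs, so I'll check both membranes' fits against NMR relaxation.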